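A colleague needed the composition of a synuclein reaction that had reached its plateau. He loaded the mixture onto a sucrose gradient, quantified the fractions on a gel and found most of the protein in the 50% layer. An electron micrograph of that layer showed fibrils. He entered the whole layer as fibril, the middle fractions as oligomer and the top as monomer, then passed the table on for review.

The fibril entry may be too high. Dense oligomers can share that layer, and a micrograph cannot apportion its mass. He should spin the reaction in buffer alone at 100,000g for 30 minutes, which brings down fibrils and leaves those oligomers in solution. The percentage lost from solution, measured against an unspun sample, is his fibril value. Only then should he run the supernatant through sucrose. The remaining percentage is divided in proportion to the protein recovered within the monomer control's zone and below it. Everything below is oligomer, even at 50% sucrose.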